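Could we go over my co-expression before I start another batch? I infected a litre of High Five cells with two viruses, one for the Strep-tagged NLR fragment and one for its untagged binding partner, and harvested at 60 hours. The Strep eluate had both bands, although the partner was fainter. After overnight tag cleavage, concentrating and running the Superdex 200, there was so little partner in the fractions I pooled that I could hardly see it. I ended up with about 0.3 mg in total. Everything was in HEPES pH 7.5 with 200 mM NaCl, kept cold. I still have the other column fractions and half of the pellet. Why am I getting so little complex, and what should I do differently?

My best bet is that the partner was limiting from the start, and you then pooled mostly free NLR fragment. The Strep tag captures both bound and free fragment, and any complex should elute earlier. Before growing more, run a gel of all the column fractions, including the void, beside the eluate and any lysate or flow-through you saved.

1. If the partner is in an earlier peak with the fragment, pool that. Then test fragment to partner virus ratios of 1:1, 1:3 and 1:5 in 50 ml cultures, harvesting at 48 and 60 hours. A single dual-expression virus helps if co-infection is uneven.

2. If the partner elutes alone, the complex is dissociating. Try 100 to 150 mM NaCl, shorter washes and a small, concentrated load.

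3. If it is in the void or missing, suspect aggregation or proteolysis during cleavage and concentration. Add 5% glycerol and 0.5 mM TCEP, cleave for two to three hours, and mix between short concentrator spins.

Use the remaining pellet for a one-day prep at 150 mM NaCl with the tag left on, sampling every step. Add biotin blocker if medium remains in the pellet, and remember that smaller proteins stain more faintly.

For the next batch, I'd His-tag the partner so that a second capture selects complex. Failing that, purify it separately and add a twofold excess before the column.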